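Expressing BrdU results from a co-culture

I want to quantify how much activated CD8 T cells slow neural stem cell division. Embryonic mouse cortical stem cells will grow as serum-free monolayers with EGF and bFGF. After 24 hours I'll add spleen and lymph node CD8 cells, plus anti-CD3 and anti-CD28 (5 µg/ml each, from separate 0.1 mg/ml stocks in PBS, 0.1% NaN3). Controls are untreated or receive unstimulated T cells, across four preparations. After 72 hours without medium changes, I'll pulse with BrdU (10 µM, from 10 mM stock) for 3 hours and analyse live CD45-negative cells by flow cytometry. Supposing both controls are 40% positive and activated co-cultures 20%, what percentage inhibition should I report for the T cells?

Going from 40% to 20% looks like 50% inhibition, so let's list what differs between those wells. We have T cell activation, but we also have two antibodies and their storage buffer, which neither control receives.

Could the antibodies themselves act on the stem cells? Neural stem cells aren't expected to display a T cell receptor complex or CD28, and these cultures should contain few cells with Fc receptors. Direct binding is therefore unlikely to halve BrdU labelling.

Now let's work out the volumes. Taking each stock from 100 to 5 µg/ml is a 1 in 20 dilution, so together they make up 10% of the medium. That gives us 0.01% sodium azide, or about 1.5 mM, for 72 hours. Azide inhibits cytochrome c oxidase substantially at that concentration.

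This stimulation method was developed for lymphocytes, typically in serum-containing medium, using azide-free antibodies or coated plates that are washed. It relies on little preservative reaching the cells being measured. Here we leave all of it on serum-free neural stem cells for three days. They are fairly glycolytic and may survive, but proliferation still needs respiration, including for aspartate and nucleotide synthesis. Our live gate will retain cells that have merely slowed down. Azide could plausibly explain much or all of the drop, and it may also weaken T cell activation, so we can't simply subtract its effect.

We therefore can't report a percentage inhibition for the T cells. The 50% reduction belongs to the whole treatment, with azide probably contributing. We should use azide-free, low-endotoxin antibodies, or activate the T cells separately and wash them, and include stem cells given the same antibodies without T cells. A 1.5 mM azide arm would show how much the preservative does alone. We can then calculate inhibition as 100 × (1 − activated co-culture BrdU fraction / matched control fraction) from the azide-free experiment.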